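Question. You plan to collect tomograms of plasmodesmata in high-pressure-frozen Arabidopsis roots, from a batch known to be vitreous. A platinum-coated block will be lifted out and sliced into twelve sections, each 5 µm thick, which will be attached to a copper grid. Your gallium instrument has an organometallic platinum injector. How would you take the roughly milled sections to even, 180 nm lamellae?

Model answer. Poor freezing is the usual fear with plant tissue, but this batch is vitreous. More relevant is that a protected object is being subdivided, which creates surfaces that were never protected.

When a beam enters through such a surface, its irregularities are probably carried downward as grooves in the wall being cut. A coating laid on that wall inherits the defects and shields unevenly.

Here the new surfaces are the section tops, and the wall is the leading face, where thinning will begin. Coating that face rough leaves gaps, but polishing it through a bare top can also fail, even at low current. The resulting thickness streaks, called curtains, could obscure the few plasmodesmata in each lamella.

The tops should therefore be capped before the faces are polished and coated. With all sections attached, turn the grid perpendicular to the injector and deposit platinum for about 20 seconds. Set it perpendicular to the ion beam and polish each face through the cap, using a cleaning cross-section at 30 kV and 1 nA. Return to about 10°, coat the faces for about 60 seconds, and thin at decreasing currents, finishing at 50 pA.

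The evidence is qualitative and other laboratories' results are mixed, so try one section first. Its face should be smooth before the second coating, and cryo-TEM should show an unbroken platinum band with few curtains.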